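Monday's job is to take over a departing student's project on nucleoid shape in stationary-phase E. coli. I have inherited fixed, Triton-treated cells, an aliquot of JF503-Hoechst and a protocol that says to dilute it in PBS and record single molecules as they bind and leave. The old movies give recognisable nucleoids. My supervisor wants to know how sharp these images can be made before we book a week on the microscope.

A quick answer from the old movies would mistake the precision in PBS for the limit of the probe. I can see why the student chose it, since binding already makes the signal blink and thiols darken many dyes. But rhodamine–Hoechst probes emit more photons per frame in Tris with cysteamine (MEA), and their binding events last about as long. For JF503, I can hope to move from nearly 20 nm towards a dozen.

I will therefore mix fresh 100 mM Tris, 100 mM MEA and 10 mM NaCl, then bring it to pH 8.0, with no oxygen scavenger. Starting at 400 pM probe, I will take 10,000–15,000 frames of 20–30 ms in HILO.

Before quoting a number, I will record one field in both buffers with unchanged settings and three washes in between. Photon counts and nearest-neighbour precision get compared before merging, and event lengths and localisation rate will reveal any unexpected blinking. Any improvement belongs to the full recipe, because MEA's own contribution is unproven.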